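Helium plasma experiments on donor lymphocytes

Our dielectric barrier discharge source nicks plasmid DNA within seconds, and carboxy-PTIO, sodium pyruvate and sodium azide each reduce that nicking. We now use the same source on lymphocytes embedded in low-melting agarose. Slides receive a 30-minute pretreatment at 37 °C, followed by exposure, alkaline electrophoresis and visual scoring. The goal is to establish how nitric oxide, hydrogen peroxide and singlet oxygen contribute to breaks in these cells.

Most people would first expose slides with and without each scavenger and dismiss any species whose scavenger fails to help. However, carboxy-PTIO alone can cause around 60% damage in embedded lymphocytes, with no further change on exposure. That figure has a narrow basis, the mechanism is unknown, and other cells and endpoints can show no harm. Establish its behaviour in your own hands.

1. Begin with slides that never see plasma. Test each scavenger and solvent at working concentration for 30 minutes at 37 °C, with buffer and a positive control. Everything else depends on this, because plasmid has no membranes, metabolism or nucleases through which toxicity could show.
2. If a score exceeds buffer beyond replicate variation, dilute the reagent or shorten pretreatment. Retest it on plasmid, since a harmless dose may be ineffective, and replace it if no condition satisfies both tests. Avoid concentrated DMSO, which harms cells and can dissolve agarose.
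3. Expose scavenger and matched vehicle slides for zero and several longer times in at least three independent experiments. Stay below the scoring ceiling, where differences vanish. Expect pyruvate and azide protection to fade with longer exposure.
4. Graph the raw scores, because their shape guides interpretation. A high, flat curve means reagent damage. A normal start with a slower rise means protection. Only a curve matching vehicle throughout warrants investigating uptake, depletion or an uninvolved target.
5. With low, similar baselines, calculate protection as 1 − (S − S₀)/(V − V₀). S and V are exposed scavenger and vehicle scores, and S₀ and V₀ are their unexposed scores. Never apply this to a toxic reagent, whose flat curve would read as complete protection.
6. Support each attribution with an unrelated scavenger or direct measurement, because scavengers are rarely specific.

If the scavenger-only slide is absent or high, record the species' cellular role as undetermined, name reagent damage as a possible or observed confounder, and confine plasmid conclusions to naked DNA.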